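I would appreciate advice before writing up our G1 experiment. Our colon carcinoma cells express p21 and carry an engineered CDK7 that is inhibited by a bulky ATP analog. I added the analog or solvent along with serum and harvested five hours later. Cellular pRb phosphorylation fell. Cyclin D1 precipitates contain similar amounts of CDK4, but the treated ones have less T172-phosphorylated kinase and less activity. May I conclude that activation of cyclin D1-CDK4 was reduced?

Your inhibitor targets CDK7, the kinase that phosphorylates CDK4 at T172. Blocking it leaves CDK4 short of an activating phosphate, and washing the beads cannot put that phosphate back. Your straightforward reading is right.

Cyclin precipitates become misleading when cells receive palbociclib, which binds CDK4 itself. That drug should wash away and apparently leaves phosphorylated, active complexes without p21, so the decrease shows in p21 precipitates while cyclin precipitates look unaffected. Your cultures received no such drug, and CDK7 inhibition is expected to lower phosphorylation in the cyclin-bound pool.

Finish the usual quantification. On two-dimensional gels, divide the most acidic CDK4 spot by the sum of all CDK4 spots. Subtract control-antibody background from the kinase signal and divide by recovered CDK4. Compare treatment with solvent across independent cultures, using unsaturated exposures, and display the recovery blots. Cells with ordinary CDK7 provide the standard check on analog specificity.

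You can then report reduced activation of cyclin D1-CDK4. That conclusion does not require a separate p21 precipitation.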